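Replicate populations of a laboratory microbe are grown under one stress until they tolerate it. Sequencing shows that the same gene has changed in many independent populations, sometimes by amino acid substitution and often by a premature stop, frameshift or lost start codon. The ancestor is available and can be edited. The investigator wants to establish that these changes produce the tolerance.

Consider how a mutation enters this dataset. It arises by chance and spreads if its carriers grow better. Recurrence therefore implicates the gene, but the label "disruptive" is only a prediction from sequence.

Two situations can generate the same list. In one, complete loss helps. In the other, reduced or altered activity helps while complete loss hurts, so selection retains only those damaged alleles that still do something. A deletion is tolerant in the first case and sensitive in the second, although the gene is causal in both. Hence a sensitive deletion cannot exclude it.

The test that works in either case is to copy what was selected. Put several exact changes, including a missense and an apparent null, individually into the ancestor's native locus, matching any marker in the control. Spot tenfold dilutions beside the ancestor, evolved clones and a comparator deletion on selecting and unstressed media. Related stresses and reporters can conceal the disagreement.

An allele is sufficient when its reconstruction matches its evolved clone. Deletions often agree too, but the frequency of exceptions is unknown.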